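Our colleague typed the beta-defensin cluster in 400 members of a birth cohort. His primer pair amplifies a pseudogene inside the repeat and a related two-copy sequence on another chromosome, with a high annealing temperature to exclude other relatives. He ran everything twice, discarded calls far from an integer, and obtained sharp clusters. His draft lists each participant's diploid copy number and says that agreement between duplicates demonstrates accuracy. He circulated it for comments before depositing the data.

The duplicates demonstrate only precision. This paralog ratio test counts copies that amplify, and a variant under either primer can remove one completely. A four-copy participant then sits squarely among the threes on every run. Pseudogenes accumulate poorly catalogued variants, and stringent annealing makes mismatches matter more.

The essential revision is to measure other sites in the repeat, preferably in functional genes. He should use multiplex ligation-dependent probe amplification, or about three ratio tests with non-overlapping primer sites and different reference loci. Well-clustered samples must be included, since his filter cannot detect this error. Where independent markers agree, the concern largely disappears.

Next, he should tabulate signed differences before averaging anything. A subset reading one lower only in the pseudogene assay suggests dropout. Losing one reference copy would, in principle, double the ratio instead.

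He should amplify discordant samples with primers outside the original sites, then clone and sequence to separate the paralogs. With N true copies, roughly one in N target clones will carry the variant, so high counts need many more clones. Variant clones should fail under assay conditions while normal clones amplify.

He can then estimate the per-copy dropout frequency, q, as missed copies divided by total copies. If variants are randomly distributed, the chance of undercounting is 1 − (1 − q)^N. For illustration, q = 0.02 gives about 8% at four copies and 15% at eight. Published evidence is limited, and the rate depends on primers and population, so he needs his own estimate.

If he deposits first, the heading should be "Copies detected by single-locus paralog ratio test", with the footnote "Not independently confirmed; primer-site variants can cause undercounting, usually by one copy." The observed integers stay unchanged.

Finally, he should compare his distribution with multi-marker results from similar populations and inspect the discarded calls. Rejections can concentrate at high copy numbers, lowering the distribution further.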